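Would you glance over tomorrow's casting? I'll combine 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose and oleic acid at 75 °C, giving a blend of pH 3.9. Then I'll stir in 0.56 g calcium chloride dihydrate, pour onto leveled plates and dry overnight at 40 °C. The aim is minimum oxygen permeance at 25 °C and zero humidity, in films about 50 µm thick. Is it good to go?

Nearly, but your recipe fixes the amount of crosslinker without controlling the acidity after it goes in. An ionic bridge needs a charged group at each end, and an added salt can alter how many such groups exist. Yours will pull the pH down to around 3.5. That is pectin's pKa, so about half its carboxyls will be carrying protons. You could get sound-looking films that pass more oxygen than they need to, with nothing to alert you.

Keep the calcium dose and change its counter-ion. Propionate and acetate are weak bases that lift the pH to 4.4–4.8, and they can lower permeance with comparable strength, probably because more carboxylates become available. Use 1.27 g calcium propionate per gram of your dihydrate, which comes to 0.71 g, and look for pH 4.4–5.0 after cooling. Because the evidence across laboratories is inconsistent, run your original recipe alongside it. Measure several films of each, multiply every permeance by that film's thickness, and keep the substitution if it wins.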